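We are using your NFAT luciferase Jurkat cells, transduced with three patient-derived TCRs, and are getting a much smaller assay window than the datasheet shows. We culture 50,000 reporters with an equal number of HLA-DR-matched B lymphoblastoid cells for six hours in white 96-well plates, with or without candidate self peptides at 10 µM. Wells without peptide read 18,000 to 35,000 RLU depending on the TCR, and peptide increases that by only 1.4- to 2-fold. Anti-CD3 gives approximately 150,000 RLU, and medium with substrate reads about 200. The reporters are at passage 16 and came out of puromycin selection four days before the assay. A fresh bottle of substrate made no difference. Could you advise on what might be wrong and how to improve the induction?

High background is the most likely reason for your small window. Your unstimulated wells are about 100 times the blank or more, so even anti-CD3 gives only four- to eightfold induction. The low blank and strong anti-CD3 signal indicate that detection is working.

The leading suspect is stimulation by the B cells, since background varies with the TCR and these lines present self, EBV and serum peptides, as well as any unmatched HLA molecules. If they express your candidate proteins, they may already display the epitopes you are adding, so don't reject a TCR on low fold induction alone. Next is tonic signaling from the introduced TCRs, followed by culture stress or drift.

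To separate these, run each line and the untransduced parent alone, with B cells, and with B cells plus blocking anti-HLA-DR, such as L243 at 10 to 20 µg/mL, alongside an isotype control. Test both antibodies with and without peptide.

If the B cells raise the signal, titrate them down to 5,000 to 25,000 per well and try another matched line, or matched monocytes or PBMCs, which may give quieter baselines. Inhibition by L243 points to DR recognition, while no inhibition suggests checking DQ and DP. Blockade doesn't identify the peptide, so knock down the candidate protein before attributing background to it. Cells expressing only the relevant DR allele, such as transduced K562, are a good fallback, though they may make the protein too.

If the transduced reporters are high alone, sort for moderate TCR expression or transduce at a lower multiplicity. If the parent is also high, thaw an early vial and rederive the lines if necessary. Keep cultures below one million cells per mL and above 90% viability. Four days without puromycin should be sufficient.

To increase the specific signal, pulse the B cells with 1 to 50 µM peptide for two to four hours before adding reporters, keeping DMSO matched. Coculturing in round-bottom wells improves contact, and you can transfer to white plates for reading. Check CD4 too, because Jurkats often express little and adding it can substantially help weak self-reactive TCRs.

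Finally, include a known TCR and peptide pair, such as HA1.7 with influenza HA 306-318 on DR1 or DR4. Self peptides often give much less induction than datasheet stimuli, so if this control performs well and background with your own TCRs is low, your candidates may be weak agonists or the wrong epitopes.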